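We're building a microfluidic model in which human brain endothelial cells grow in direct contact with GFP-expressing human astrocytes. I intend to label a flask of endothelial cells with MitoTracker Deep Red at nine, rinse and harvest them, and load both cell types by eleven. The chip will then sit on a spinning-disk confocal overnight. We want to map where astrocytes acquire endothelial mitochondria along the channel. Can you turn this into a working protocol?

The two hours between labeling and loading are what catch my eye. Brain endothelial cells with so little washout pass MitoTracker Deep Red passively to astrocytes. The dye can light up the astrocytes' resident mitochondria, so your map could show acquisition in places where no organelle has moved. Giving the donors about 24 hours in dye-free medium all but removes that staining, while their mitochondria stay labeled well enough to see. Spread the work over two days.

1. On the morning before loading, stain the endothelial cells while they are attached to the flask. A workable dose is 100 nM MitoTracker Deep Red FM in complete growth medium for 20 minutes.
2. Remove the stain, rinse generously with PBS, and follow with five washes in growth medium.
3. Add dye-free growth medium and return the flask to the incubator for about 24 hours. Protect this step above all the others. It must be finished before the cells meet the astrocytes, so the night on the microscope doesn't count toward it.
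4. The next morning, wash with PBS, trypsinize and centrifuge. Wash the pellet twice.
5. Count the endothelial cells and load them with the GFP astrocytes. A 1:1 ratio is a reasonable start if your chip doesn't dictate another.
6. Choose positions along the channel and acquire stacks through the full depth of the astrocytes. Use the GFP outline to distinguish labeled mitochondria inside an astrocyte from those in an endothelial cell lying over it.
7. At places where the two cell types touch, run time-lapse imaging to catch labeled mitochondria in transit.

Build the map by plotting the fraction of astrocytes with internal labeled mitochondria at each position, and present it together with any crossings you capture on film.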